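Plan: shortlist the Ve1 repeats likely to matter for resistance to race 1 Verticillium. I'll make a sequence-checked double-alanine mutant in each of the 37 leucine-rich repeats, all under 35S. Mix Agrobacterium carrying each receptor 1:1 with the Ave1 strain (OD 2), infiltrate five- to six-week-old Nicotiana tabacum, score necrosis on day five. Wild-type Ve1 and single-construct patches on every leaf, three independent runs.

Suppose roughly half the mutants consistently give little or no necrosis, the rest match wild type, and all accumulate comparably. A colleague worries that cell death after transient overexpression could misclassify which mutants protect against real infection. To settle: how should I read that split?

The readout is cell death, which can be uncoupled from resistance, and 35S expression could let a slightly weakened receptor pass as wild type. To spoil the shortlist, though, many of these mutations would have to affect necrosis and protection differently. That is unlikely here. Race 1 resistance depends on Ve1 responding to Ave1, and the substitutions sit in the extracellular repeats, where they should affect perception or receptor complex assembly, upstream of any branching between death and other defences. Overexpression mainly hides mild defects, so a mutant that still fails with abundant receptor and effector is probably substantially impaired.

Comparable accumulation rules out simple loss of protein. Wild-type patches show that each leaf can respond, and single-construct patches check that necrosis needs both partners.

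Read the split at face value. Shortlist the repeats whose mutants consistently give little or no necrosis as likely to matter for race 1 resistance, prioritising runs of adjacent repeats. In the remainder, the two substituted residues are dispensable for this response. Go ahead with the screen as planned.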